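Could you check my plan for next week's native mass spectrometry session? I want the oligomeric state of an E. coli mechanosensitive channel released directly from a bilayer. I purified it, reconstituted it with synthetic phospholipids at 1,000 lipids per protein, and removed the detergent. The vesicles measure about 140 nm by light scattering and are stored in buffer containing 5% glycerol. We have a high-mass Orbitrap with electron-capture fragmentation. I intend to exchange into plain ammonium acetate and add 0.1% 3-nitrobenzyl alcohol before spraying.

Your plan suits this sample, so go ahead. The strength of the supercharger, the additive that raises ion charge and helps release proteins, should match how much lipid must be dispersed.

A recipe like yours needs rethinking when vesicles are made directly from cell membranes. Those carry only about 30–50 lipids per protein and tend to aggregate, so 5% glycerol is useful as both a mild supercharger and a stabilizer. You reconstituted at 1,000 lipids per protein. Your bilayers are uncrowded and have the large lipid excess that stronger agents are used for.

1. Exchange the vesicles into ammonium acetate, removing the storage glycerol and nonvolatile salts as usual. Repeat the light scattering to confirm that handling has left the size distribution unchanged.
2. Add 3-nitrobenzyl alcohol to 0.1% shortly before spraying, and mix gently.
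3. Load a nanospray emitter and raise the voltage until the spray is steady. Keep emitter size and position consistent between runs, because supercharging depends on the initial droplet diameter.
4. Begin with your instrument's usual proteoliposome settings. Increase source activation gradually until protein charge states resolve above the lipid background. Keep the collision cell low for survey spectra so that you do not break up the channel you want to weigh.
5. Calculate the intact mass from the charge-state series and compare it with multiples of the subunit mass, allowing for bound lipids.
6. Isolate one charge state and apply enough collision energy to eject a subunit. The masses and charges of that subunit and the remaining complex should add up to those of the precursor.
7. In a separate acquisition, confirm the protein's identity by combined electron-capture and collisional fragmentation.

If smaller oligomers appear only as activation rises, treat them as likely dissociation products. Report the state supported by both the intact mass and subunit ejection.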